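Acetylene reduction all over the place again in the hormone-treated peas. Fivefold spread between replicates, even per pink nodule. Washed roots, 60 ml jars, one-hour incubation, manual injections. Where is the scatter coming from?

My best bet is handling. Washing leaves a water film that restricts oxygen entry, and disturbance, chilling and shoot removal make nodules tighten their oxygen barrier, so each root loses a different amount of activity. In order, I'd look at these:

1. Roots differ in wetness and waiting time. Shake off the medium, assay immediately at growth temperature, and wash afterwards. Stagger harvests to keep the delay constant, and interleave treatments within the same few hours of the day.

2. Jars leak or injections vary. Use fresh septa and a gastight syringe, replace 6 ml of air with acetylene, and mix before sampling. The acetylene peak serves as an internal standard, so compare ethylene to acetylene ratios.

3. Pink nodule count is a poor denominator. Hormones can change nodule size, and twice the diameter means roughly eight times the tissue. Use nodule dry mass.

4. The rate isn't constant for an hour. Acetylene itself can depress activity within minutes, and large roots deplete oxygen in 60 ml. Try 250 ml jars with 10% acetylene, sampling at 10, 20 and 30 minutes.

5. Background ethylene contributes. Cytokinins and auxins stimulate its production, though usually too little to matter unless fixation is low. Include treated roots without acetylene, plus acetylene without roots.

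Start with your existing chromatograms. If acetylene peaks vary widely and taking the ratio shrinks the spread, it's gas handling. Five injections of ethylene standard should agree within about 5%, and a jar of standard left for an hour will reveal leaks. If those pass, weigh any nodules you kept, then compare washed and unwashed roots from about six spare plants each.

If the scatter persists, assay intact plants in sealed pots, ideally with flow-through, using eight to ten replicates. For the overall treatment effect on fixation, total shoot nitrogen against uninoculated controls on nitrogen-free feed is more dependable, so dry and keep the shoots.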